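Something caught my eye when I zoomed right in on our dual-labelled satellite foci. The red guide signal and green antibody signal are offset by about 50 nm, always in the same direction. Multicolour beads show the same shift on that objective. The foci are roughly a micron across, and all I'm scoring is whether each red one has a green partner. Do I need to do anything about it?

No, you can carry on scoring as you are. A constant shift that also appears with multicolour beads comes from the optics, usually slight chromatic aberration or channel misregistration. At 50 nm, it is only about 5% of the width of your foci, so it won't change whether a red one has a green partner.

Use the same pairing rule throughout, such as centres lying within 0.5 µm of each other, and keep the bead images with the data. You would only need them to register the channels if you later wanted to measure distances or ask where each signal sits within a focus.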